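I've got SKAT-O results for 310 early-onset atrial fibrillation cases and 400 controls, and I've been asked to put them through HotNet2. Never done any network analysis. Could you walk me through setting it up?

Start with the Raphael lab's GitHub version in a Python 2.7 environment, and run its bundled example first.

1. Check your SKAT-O QQ plot for inflation, since propagation carries bias forward.
2. Select network genes with Benjamini-Hochberg FDR < 0.5, or the top 20 if fewer pass (likely here). HotNet2 essentially filters this shortlist, so stricter cutoffs lose real genes or prevent it running, while padding adds false ones.
3. Write a tab-separated file of genes and -log10 p-values (zero for unselected genes), matching the network's identifiers, and convert it with makeHeatFile.py.
4. Run makeNetworkFiles.py on a cluster, using HINT+HI2012, beta 0.4 and 100 permuted networks.
5. Run HotNet2.py with 1,000 heat permutations and automatic deltas (the clustering thresholds). Check the log to confirm that your genes matched.
6. Favour subnetworks that persist across deltas and without their hottest gene, especially if that is TTN.

The p-values describe subnetwork counts rather than individual modules, and a null result is unsurprising with 710 people. If deltas disagree, Hierarchical HotNet avoids choosing one.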